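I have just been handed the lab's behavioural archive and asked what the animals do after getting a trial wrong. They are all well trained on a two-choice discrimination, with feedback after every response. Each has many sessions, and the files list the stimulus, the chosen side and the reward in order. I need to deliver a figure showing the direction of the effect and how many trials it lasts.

First I need to ask where the mistakes come from. Experts make few, so spells of tuning out and sticking to one side could dominate them and disguise switching as repetition. I'll start with a hidden Markov model of stimulus-driven and biased choice states, then run my history regression on confidently engaged trials, preserving the original lags. Positive error weights that hardly fade, or repetition climbing through error streaks, would tell me contamination remains. A reversal isn't guaranteed, so I'll also put simulated animals with states but no history effects through everything.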